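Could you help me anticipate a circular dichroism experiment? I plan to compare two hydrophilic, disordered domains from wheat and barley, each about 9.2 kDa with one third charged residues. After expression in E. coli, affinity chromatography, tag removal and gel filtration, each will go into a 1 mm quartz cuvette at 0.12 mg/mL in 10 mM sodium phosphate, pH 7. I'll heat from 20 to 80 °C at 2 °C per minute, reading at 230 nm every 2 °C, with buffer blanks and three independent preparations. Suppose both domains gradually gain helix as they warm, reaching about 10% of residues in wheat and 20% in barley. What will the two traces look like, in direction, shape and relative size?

Thermal CD melts were developed on globular proteins, whose cooperative cores give a sigmoidal loss of signal between two baselines. These charged, disordered domains lack such a core, so local conformations should shift gradually. Helix gives negative ellipticity at 230 nm, although only a little over half as much as at 222 nm, so gaining helix moves the trace downward.

The usual reading also assumes that the coil contributes a steady background. Disordered chains, however, lose polyproline II structure on warming, which also makes this region more negative. At about 1.1 mM residues in a 1 mm cell, gaining 10% helix gives roughly −2 mdeg and gaining 20% roughly −4 mdeg. The coil drift might add roughly −1 mdeg to each. That compresses the ratio without changing the direction or ranking, though it prevents conversion of this one wavelength directly into helix content.

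Aggregation could distort the traces through scattering or loss of material, but a substantial fraction would have to aggregate to hide these changes. That is unlikely for hydrophilic, highly charged chains at about 13 µM in low salt, with no buried core to expose during a 30 minute ramp. A steady detector voltage and recovery on cooling would confirm this.

Both traces should therefore start slightly negative and become steadily more negative from 20 to 80 °C, as nearly straight or gently curved lines with no sharp transition or meaningful melting temperature. Assuming similar, low starting helix contents, barley should fall more steeply, by roughly 3–5 mdeg against 2–3 mdeg for wheat, or about one and a half to two times as much. Any helix already present at 20 °C would reduce those changes.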